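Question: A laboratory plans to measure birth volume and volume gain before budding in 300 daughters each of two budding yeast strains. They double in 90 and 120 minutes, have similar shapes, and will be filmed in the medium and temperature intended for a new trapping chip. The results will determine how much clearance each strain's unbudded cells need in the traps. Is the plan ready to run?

Model answer: The groups are being compared on a quantity that combines rate with duration. Trouble follows when such a quantity is attributed to just one of its sources. In eyeblink conditioning, average latency mixes learned blinks with random twitches, so weak learners can be mistaken for poor timekeepers.

At these doubling times, yeast daughters of equal birth size normally spend about the same time in G1. The slower strain should then show about a quarter less log gain, which could be misread as loss of a G1/S inhibitor. A study of regulation would need to score minutes.

However, this laboratory is drawing no inference about regulation. It wants to know how much room cells occupy under the conditions of use, and a cell that enlarges less needs less clearance, whatever the reason. Volume is the right measurement, and the plan can run unchanged.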